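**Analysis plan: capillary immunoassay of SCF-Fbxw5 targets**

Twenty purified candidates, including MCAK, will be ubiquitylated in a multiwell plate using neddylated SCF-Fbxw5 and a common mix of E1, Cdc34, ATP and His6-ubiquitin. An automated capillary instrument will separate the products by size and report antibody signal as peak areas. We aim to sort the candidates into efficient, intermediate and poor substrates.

**Reagent amendment.** The common mix will contain untagged ubiquitin instead. His6-ubiquitin makes MCAK look like a weak substrate of this ligase, although untagged ubiquitin is attached much faster. That loss occurs in the well, so precise peak measurement cannot repair it. Its extent among the other nineteen candidates is not established, which rules out a shared correction factor.

**Reactions.** Starting conditions will be those for MCAK: 75 µM ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34 and 0.05 µM ligase, with ATP for 15 minutes at 30°C. We will include earlier samples and ligase-free wells.

**Scoring.** Using antibodies against each substrate, we will divide modified peak area by total substrate area and subtract the ligase-free value. Candidates will be compared at a common time before their plateaus.

**If detection requires a tag.** Flag-ubiquitin at 75 µM works well on MCAK with Cdc34. Other combinations must first be checked against untagged ubiquitin.

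**Decision rule.** We will classify a candidate as poor only if it remains weak with untagged ubiquitin.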